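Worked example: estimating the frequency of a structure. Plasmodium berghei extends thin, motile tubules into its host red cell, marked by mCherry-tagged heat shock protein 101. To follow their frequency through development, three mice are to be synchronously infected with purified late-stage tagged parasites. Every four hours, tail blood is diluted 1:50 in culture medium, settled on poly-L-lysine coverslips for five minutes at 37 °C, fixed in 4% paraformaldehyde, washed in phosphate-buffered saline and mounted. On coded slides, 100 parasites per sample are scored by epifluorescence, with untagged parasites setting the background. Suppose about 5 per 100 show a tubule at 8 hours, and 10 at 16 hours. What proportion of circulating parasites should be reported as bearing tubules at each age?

No proportion for circulating parasites should be reported from these counts. The figures of 5% and 10% describe parasites with a tubule still visible after fixation, washing and mounting. The true frequencies could be much higher.

A thin, motile membrane tubule is just the kind of structure that paraformaldehyde alone preserves badly. Formaldehyde crosslinks proteins relatively slowly and does little to stabilise lipid membranes, giving tubules time to retract or break into vesicles. Red cells also fix poorly without a little glutaraldehyde. The parasite itself can remain brightly fluorescent after its tubule has gone, so it enters the count as a convincing negative.

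The loss could easily be large enough to change the conclusion. For illustration, if one tubule in five survived, the counts would correspond to true frequencies of 25% and 50%. Nothing in this design measures survival. Coded slides prevent scorer bias, untagged parasites establish background, and three mice capture biological variation, but every sample passes through the same fixative.

Even the apparent doubling is insecure. Shared processing preserves a ratio only if the same fraction of tubules survives at both ages. Tubules at 16 hours might be thicker, brighter or better anchored, and so more often retained without being more common.

To obtain the frequencies, image freshly diluted blood live at 37 °C, promptly after each bleed. Use brief z-stacks or short movies of a fixed duration to catch tubules moving through the focal plane, and score the coded recordings. Fix part of each sample in parallel to measure the loss at each age. A fixative containing glutaraldehyde could be used later if it reproduces the live counts. Report the live proportions for each mouse, with their mean and spread at 8 and 16 hours.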